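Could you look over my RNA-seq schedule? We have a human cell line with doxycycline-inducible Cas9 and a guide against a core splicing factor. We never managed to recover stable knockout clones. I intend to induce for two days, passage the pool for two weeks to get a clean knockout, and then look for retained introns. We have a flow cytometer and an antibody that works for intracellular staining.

Your failure to recover clones suggests that cells need this factor. Degradation can remove it within days, after which deficient cells may die while unedited cells and those with functional in-frame edits take over. At two weeks, you could be sequencing mostly those survivors. Let a short time course set the date.

1. Sample parallel wells 0, 2, 4, 6 and 8 days after induction ends, alongside induced cells carrying a control guide.

2. Run each sample with counting beads, a fixable viability dye and your antibody. You need absolute counts because percentages conceal cell loss.

3. Multiply live cells per well by the factor-negative fraction to get the usable yield.

4. Harvest RNA at the first time when most cells are negative and live counts remain close to the control. Accept some residual positive cells, since waiting may increase their share.

5. Stain an aliquot of every culture you sequence.

A negative fraction that rises and then drops as counts fall behind the control suggests you have passed the window. Sample later only if counts keep pace and depletion is still improving.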